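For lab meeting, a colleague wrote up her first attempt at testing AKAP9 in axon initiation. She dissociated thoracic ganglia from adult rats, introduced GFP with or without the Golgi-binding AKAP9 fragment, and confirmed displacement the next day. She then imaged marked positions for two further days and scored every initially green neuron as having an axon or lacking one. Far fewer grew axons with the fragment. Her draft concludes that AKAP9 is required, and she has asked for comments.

Repeat the long recording with a fluorescently marked CRISPR knockout in place of the fragment. Over this duration the fragment itself lowers viability, and the present scoring counts every neuron that died before sprouting as an initiation failure. Displacement on the first day offers no assurance about health afterwards. Simply discarding the dead cells would not repair the comparison, because those remaining may be biased towards low expression.

Waiting for protein turnover is no obstacle here. Knockout begun before plating brings AKAP9 down by 48 hours and prevents most neurons from initiating as late as 64 hours.

For the repeat, she should combine membrane GFP with a BFP-marked Cas9 plasmid directed against AKAP9, using 0.5–1 µg of each and staying within 2 µg overall. One nucleofection takes around a million fresh cells, or one animal, and needs a medium change after two hours. She should run a non-targeting guide and preferably another AKAP9 guide. Green cells without BFP offer a comparison within each dish.

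Because depletion has been demonstrated only sparsely, she should fix companion cultures at 48 hours for AKAP9 and GM130 staining. GM130/γ-tubulin proximity ligation should confirm lost recruitment, with controls of identical age since the signal is temporary.

She should acquire images at 10–20 minute intervals across hours 24–64, holding exposures to about 20–50 ms. A blinded scorer should then identify each first sustained axon. The result for each rat is the number initiating over the number that were viable and axonless to begin with. Deaths and pre-existing axons belong in separate counts, and survival must be similar to that of controls.

Her current movies can help establish how long the fragment is tolerated in our hands, which is poorly documented. Short fragment assays at 24–36 hours will still be needed to implicate the Golgi pool, since knockout removes AKAP9 everywhere.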